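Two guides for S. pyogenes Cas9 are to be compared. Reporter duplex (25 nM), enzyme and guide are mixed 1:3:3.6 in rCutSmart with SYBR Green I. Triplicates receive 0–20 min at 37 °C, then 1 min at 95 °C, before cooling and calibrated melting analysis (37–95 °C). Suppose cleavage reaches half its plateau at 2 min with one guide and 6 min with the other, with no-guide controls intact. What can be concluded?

The time course depends on the 95 °C step really stopping the reaction, since the samples afterwards return to 37 °C with magnesium and guide still present. If Cas9 survived or refolded, it could keep cutting during the readout, making early time points look too complete and compressing the difference between the guides.

That would require far more heat tolerance than this enzyme has. S. pyogenes Cas9 unfolds at roughly 45–50 °C, with bound nucleic acid adding only modest stability. A minute at 95 °C is far beyond that, and a large, multidomain protein treated this way tends to aggregate and is very unlikely to regain useful activity on cooling. Cutting can continue briefly while the tubes warm, but on a thermal cycler that adds only seconds, equally for both guides, against half-times of minutes. The zero-minute samples also pass through the same heating and readout, so they already provide the baseline for it. The heat step is an effective stop, and it also releases the cut DNA that Cas9 would otherwise hold, allowing the products to be measured by melting.

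The curves can therefore be read as cleavage accumulated during the 37 °C incubation, and the intact no-guide controls show that this depends on the guide. With 75 nM enzyme and 90 nM guide against 25 nM duplex, the reactions are under single-turnover conditions. If each is approximately exponential, the apparent rate constant is ln 2 divided by the half-time, giving roughly 0.35 per minute for the first guide and 0.12 per minute for the second. These describe the speed of approach to each plateau, while the plateau heights give the fraction ultimately cut.

Under these conditions, the first guide supports cleavage of the reporter about three times as fast as the second.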